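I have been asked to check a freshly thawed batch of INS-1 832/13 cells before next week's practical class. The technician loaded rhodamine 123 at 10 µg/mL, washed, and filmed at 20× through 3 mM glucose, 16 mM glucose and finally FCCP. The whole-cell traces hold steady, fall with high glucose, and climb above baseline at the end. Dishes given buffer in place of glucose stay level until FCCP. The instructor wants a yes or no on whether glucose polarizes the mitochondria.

Most of the light from a quench-loaded cell comes from its mitochondria, so the total follows cytosolic dye only while that large contribution stays steady. I should therefore ask whether anything here is expected to disturb it.

The addition I would worry about is oligomycin. It can dim the mitochondria and lower the whole-cell signal without any gain in potential. To interpret that step, I would need sharper images, a nuclear region free of mitochondria, and a separate mitochondrial trace.

This run contains only glucose and FCCP, however. The cells never saw oligomycin, so I have no reason to request new imaging, and I will use the ordinary analysis.

I will subtract background, divide each cell's trace by its mean in 3 mM glucose, and compare the high-glucose plateau with the buffer dishes. Glucose lowers the signal, buffer does not, and FCCP releases the dye as expected.

My answer is yes, these mitochondria hyperpolarize in glucose. I will show relative fluorescence without assigning millivolts, since the assay is only semiquantitative.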